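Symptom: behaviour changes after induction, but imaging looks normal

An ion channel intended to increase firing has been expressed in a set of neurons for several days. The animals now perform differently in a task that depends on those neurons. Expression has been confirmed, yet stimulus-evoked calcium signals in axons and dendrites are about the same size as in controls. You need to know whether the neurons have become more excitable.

**Possible cause.** The neurons may be nearly unable to spike. Calcium influx in their processes can recover over days even though firing does not, so further terminal imaging will not settle the matter. The evidence is limited to NaChBac in fly Kenyon cells, so check your own preparation directly.

**Action.** Obtain in vivo whole-cell recordings at the induction time used for behaviour. Aim for ten cells each from expressing animals and identically induced animals without the channel. Starting near −60 mV, apply one-second current steps in 10 pA increments from −40 to +100 pA, rescaling so that controls fire dependably. Compare the number of fast, narrow spikes at each step. Keep plateaus exceeding 100 ms out of that count, and compare input resistance to assess leak.

**If you cannot patch.** Image evoked responses in the cell bodies and average ΔF/F across all of them, retaining non-responders.

**Interpretation.** A raised spike count supports increased excitability. A lowered count shows suppression, in which case hyperexcitability cannot be offered as the explanation for the behaviour. Change the manipulation and repeat this check.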